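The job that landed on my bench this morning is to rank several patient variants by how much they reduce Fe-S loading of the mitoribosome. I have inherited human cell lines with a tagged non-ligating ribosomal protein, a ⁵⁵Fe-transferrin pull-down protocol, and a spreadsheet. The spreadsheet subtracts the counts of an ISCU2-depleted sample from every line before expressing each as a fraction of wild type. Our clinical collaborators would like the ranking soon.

My ranking depends on that blank, and I distrust it. ISCU2-depleted cells import excess iron, which can stick to ribosome preparations. Subtracting it could make real clusters look negative.

I will establish the cluster-dependent signal by knocking down the ligating proteins for every cluster. Input-normalized resin counts should drop toward an unrelated tagged mitochondrial control while lysate ⁵⁵Fe per milligram holds constant. Then I can rank variants, checking assembly by blot.

Other groups' experience is inconsistent, so I will also measure lysate iron and control-resin binding after ISCU2 depletion.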